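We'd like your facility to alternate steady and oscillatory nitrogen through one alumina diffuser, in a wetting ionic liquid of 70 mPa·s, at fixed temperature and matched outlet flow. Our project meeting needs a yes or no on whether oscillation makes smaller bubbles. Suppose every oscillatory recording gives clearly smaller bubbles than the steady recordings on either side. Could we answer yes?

Your controls would follow treatments on shared equipment, which can mislead when an aftereffect pushes the comparison across the line that decides the question. An aftereffect is likely here. In such liquids, steady bubbles remain about 25–45% smaller after oscillation, probably because the pores have taken in liquid, and so alternation underestimates the reduction.

Consider its direction, though. It brings the steady bubbles closer to the oscillatory ones, so it could conceal a real reduction but could not create the gap you describe. You are asking only whether a reduction exists, and yours would have appeared despite that handicap. Having larger bubbles both before and after each oscillatory recording would also exclude a slow trend as the explanation.

You could therefore answer yes. We'll book the alternating session as you've described it.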